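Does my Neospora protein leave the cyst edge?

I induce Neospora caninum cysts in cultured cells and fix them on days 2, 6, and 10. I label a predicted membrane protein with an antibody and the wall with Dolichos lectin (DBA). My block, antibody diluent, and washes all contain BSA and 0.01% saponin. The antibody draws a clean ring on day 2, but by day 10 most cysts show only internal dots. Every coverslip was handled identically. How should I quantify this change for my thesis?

Best answer: First find out whether your buffers removed the ring. In Toxoplasma, prolonged exposure to even that little saponin can strip GRA5 from around half of mature cysts while largely sparing young ones. Identical handling therefore does not guarantee comparable ages. Whether Neospora behaves this way is uncertain, so pilot the following on days 2 and 10 before extending it to every age.

1. Fix three coverslips per age in 4% paraformaldehyde for 10 minutes, then quench with 0.1 M glycine.
2. Give the first a single 10-minute exposure to 0.01% saponin. Wash it out and use no detergent in any later block, antibody, lectin, or wash solution. This is the crucial coverslip for judging the ring.
3. Block the second with 0.01% saponin for 30 minutes at room temperature and retain saponin throughout staining. You need it because brief exposure can leave walls at days 1 to 3 unstained by DBA.
4. Handle the third like the second, substituting 0.2% Triton X-100. It gives access to the youngest walls and shows what extraction looks like.
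5. Locate cysts by transmitted light and confirm them with a bradyzoite marker. Searching by DBA could exclude young cysts on the first coverslip.
6. For each age and treatment, divide ring-positive cysts by all cysts imaged.
7. Where DBA shows, mask the widest plane and measure concentric one-pixel layers. Subtract background and scale each channel to its maximum. A protein peak at or just outside the DBA peak suggests wall or membrane, which confocal imaging cannot cleanly distinguish.

If old cysts keep their rings after brief exposure but lose them in your current buffers, suspect extraction. If the rings vanish under both treatments, real redistribution becomes more plausible. The dots could be displaced or newly accessible protein, so a dark interior on the first coverslip does not prove absence.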